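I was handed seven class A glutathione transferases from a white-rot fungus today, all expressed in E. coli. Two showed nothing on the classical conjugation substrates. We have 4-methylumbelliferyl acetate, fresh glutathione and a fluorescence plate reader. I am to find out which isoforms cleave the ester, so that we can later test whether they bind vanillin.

What should count as a negative? Omitting glutathione won't provide one, because this class can cleave the ester without it. Glutathione may boost one isoform and hide the next, so I need two independent verdicts per protein.

I'll set up 200 µL wells containing 30 mM Tris-HCl at pH 8.0, 200 µM ester and 2 µM enzyme, with and without 5 mM glutathione. Each set gets an enzyme-free blank, as the thiol attacks the ester too. I'll read every minute for an hour, exciting at 355 nm and collecting at 460 nm. Without glutathione I expect only a few to a few tens of micromolar product. Clearly beating the matching blank's initial slope in either set means active, provided a mock purification stays quiet and product exceeds 2 µM.

Anything suppressed by glutathione interests me, including those two apparent duds. The ester may occupy a ligand site overlapping the glutathione site, although that is only a kinetic inference. Vanillin inhibition will go on glutathione-free plates, alongside product standards to catch quenching.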